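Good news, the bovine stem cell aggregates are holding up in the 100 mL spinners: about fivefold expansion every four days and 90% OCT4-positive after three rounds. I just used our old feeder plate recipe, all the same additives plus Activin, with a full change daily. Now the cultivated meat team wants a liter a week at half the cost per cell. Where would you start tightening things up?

I'd start with the medium, especially additives inherited from the feeder recipe, since some may do nothing in suspension. Price each ingredient, then omit or halve the expensive ones individually in shaken, low-attachment six-well plates. LIF, if present, is the first to drop. Titrate FGF2, Activin and albumin, but keep all three. ROCK inhibitor is usually needed only for the first day.

IWR-1, if present, may now be unnecessary, since it probably counters Wnt from feeders. This may not hold in every line or in aggregates, so check OCT4 and SOX2 after five passages with and without it, and keep it if either fades. Run the same pair with 3 µM CHIR99021 as a Wnt control, expecting marker loss only without IWR-1.

Next, feed to match cell numbers. Skipping the day-one change and replacing half on day two and all on day three cuts use from four volumes per passage to 2.5, saving nearly 40% if yield holds. That prolongs ROCK inhibitor exposure, so compare it with your current schedule. Aim for glucose above 5 mM, lactate below about 15 mM and pH above 6.9. Lower doses and bulk growth factors could cover the remaining savings. Otherwise, try raising the seeding density.

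Confirm the combined changes over five spinner passages, judging cost per million viable OCT4-positive cells, then check karyotype and muscle or fat differentiation, and recheck periodically.

For a liter weekly, two 300 mL cultures harvested every four days will do. Adjust stirring to keep aggregates below about 300 µm, and bank cells before changing anything.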